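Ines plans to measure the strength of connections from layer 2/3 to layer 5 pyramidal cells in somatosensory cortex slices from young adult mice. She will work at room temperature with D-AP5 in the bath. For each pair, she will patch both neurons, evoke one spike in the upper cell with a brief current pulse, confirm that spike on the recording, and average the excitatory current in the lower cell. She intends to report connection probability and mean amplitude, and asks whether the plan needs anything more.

The preparation and pathway bring a known problem to mind. When these inputs are mapped by one-photon glutamate uncaging, the flash also recruits fast inhibition from parvalbumin (PV) interneurons. Standard maps then miss about a third of the upper-layer input that is detected with PV cells silenced. For that kind of experiment, a reviewer should ask for maps with and without halorhodopsin silencing.

Ines, however, stimulates through a pipette. Her current pulse enters one excitatory neuron and does not directly excite the surrounding PV cells, so it does not produce the burst of local inhibition that a flash of glutamate does. She also sees the presynaptic spike on every sweep, and so knows that the cell under test has fired. Adding a virus and yellow light would cost her weeks without addressing any problem in this design.

She should monitor series resistance as usual, align sweeps to the verified spike, and report connected pairs out of pairs tested alongside the amplitudes. The plan can go ahead as written, with PV cells left active.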